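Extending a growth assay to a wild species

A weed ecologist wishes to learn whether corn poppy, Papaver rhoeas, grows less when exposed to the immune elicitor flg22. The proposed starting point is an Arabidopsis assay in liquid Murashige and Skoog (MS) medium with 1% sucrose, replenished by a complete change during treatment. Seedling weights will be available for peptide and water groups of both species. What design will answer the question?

The design should compare two culture protocols. In the related breadseed poppy, refreshed sucrose medium makes most responsive cultivars appear insensitive, whereas sucrose-free, unrefreshed medium reliably reveals inhibition of about 25%. Whether corn poppy behaves likewise is an open question. Arabidopsis cannot settle it, because it responds under the very conditions that fail for breadseed poppy.

Use the breadseed poppy settings as a starting point.

1. Raise seedlings on solid MS with vitamins and 1% sucrose for 2–5 days, under 16-hour days at 23–25 °C.
2. Distribute them among 24-well plates with 500 µL of liquid MS and vitamins per well.
3. Give half the seedlings 1% sucrose and the usual medium change. Give the rest no sucrose and no change.
4. Within each half, treat at least eight seedlings with 5 µM flg22 and at least eight with water. Keep Arabidopsis on its usual protocol as a peptide check.
5. Weigh after 5–7 days. For each protocol, divide the difference between the water and flg22 means by the water mean to obtain fractional inhibition.
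6. Repeat with an independent sowing.

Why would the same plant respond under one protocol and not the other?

The cause has not been established. Sucrose may mask the response, but changing the medium could also weaken it or add noise. The comparison above alters both factors and cannot separate them. To examine sucrose itself, run flg22 and water with and without 1% sucrose side by side, at the same MS strength and with no medium changes.

If neither protocol shows inhibition, look for a reactive oxygen burst with luminol on adult leaf discs or Amplex Red on seedling roots. Both work in breadseed poppy and are worth trying here, while callose staining fails in that species.

Run both growth protocols from the outset, and retain whichever reveals a reproducible response in corn poppy.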